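Pass-or-fail screens tend to discard genuine cases that look atypical. DNA from phenolic-rich roots, extracted with a soil kit, can fail absorbance purity standards and still amplify, because contaminants that absorb ultraviolet light need not inhibit the polymerase. Rejecting extracts on their ratios wastes usable samples.

Likewise, counting only visible growths from single mammary cells overlooks progenitors whose clones stay small, although these form colonies when the apparently empty wells are replated. Both screens decide on an incidental property before any direct test is made.

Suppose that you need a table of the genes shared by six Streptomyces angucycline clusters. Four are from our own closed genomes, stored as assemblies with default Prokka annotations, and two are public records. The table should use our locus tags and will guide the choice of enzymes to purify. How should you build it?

Gene lists are also products of a screen, so unconventional members may be missing. Prokka rejects coding sequences overlapping predicted RNAs, including doubtful antisense tRNAs. Overlap, like a poor ratio or a tiny clone, can condemn a real candidate. antiSMASH inherits the omission, and a shared enzyme then looks specific to certain strains.

1. Run antiSMASH on unannotated FASTA with `--taxon bacteria --genefinding-tool prodigal --cb-knownclusters`. Gene finding skips annotated records.
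2. Treat the public sequences identically, as their annotations may share the omission.
3. Match genes by protein similarity and order, then attach locus tags by coordinates and strand.
4. Check every blank with tblastn before scoring it as absent.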